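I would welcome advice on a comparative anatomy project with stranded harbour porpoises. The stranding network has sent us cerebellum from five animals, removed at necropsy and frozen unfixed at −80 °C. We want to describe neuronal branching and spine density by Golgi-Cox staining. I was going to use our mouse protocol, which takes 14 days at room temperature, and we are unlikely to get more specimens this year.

I would stain these on ice. Like frozen human autopsy brain, your samples are likely to self-digest once thawed and warm, so the mouse protocol could leave few neurons and misleadingly bare dendrites. The case for cold comes from limited human material, so test it in porpoise first.

1. Cut neighbouring 3 mm pieces from one animal while they are still barely thawed.
2. Immerse them immediately in cold solution containing mercuric chloride, potassium dichromate and potassium chromate, each at 1%.
3. Keep one sealed jar in continuously replenished ice water and another at room temperature, both in darkness.
4. Run both for 30 days, refreshing the solution at each jar's temperature on days 1, 8, 15, 22 and 28.
5. Move the pieces to 30% sucrose for three days and section at 100 µm.
6. At matched depths, score somata per field, spines per 100 µm and Sholl intersections, ignoring stained vessels.

If the cold piece shows more cells and spines, process all five animals that way, and report that distal branches may be incompletely filled.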